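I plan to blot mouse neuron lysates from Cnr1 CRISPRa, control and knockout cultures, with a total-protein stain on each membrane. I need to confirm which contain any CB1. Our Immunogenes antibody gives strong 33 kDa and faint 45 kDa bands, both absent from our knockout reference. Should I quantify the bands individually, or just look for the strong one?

Failed transfer could mimic a knockout, but your stain covers that. You would be letting the largest component speak for a mixture, which conceals changes restricted to a smaller one. Here, activation can lift the 45 kDa band two- to fivefold while leaving the 33 kDa band flat, so knockout validation doesn't make the strong band a gauge of upregulation. Experience varies among labs, and anyone measuring induction should check both.

Your question, though, is presence or absence. Whether or not the strong band grows, it appears in control and activated cultures and is missing from knockouts. Just look for it. Run your knockout reference alongside, and score each properly loaded lane as positive or negative.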